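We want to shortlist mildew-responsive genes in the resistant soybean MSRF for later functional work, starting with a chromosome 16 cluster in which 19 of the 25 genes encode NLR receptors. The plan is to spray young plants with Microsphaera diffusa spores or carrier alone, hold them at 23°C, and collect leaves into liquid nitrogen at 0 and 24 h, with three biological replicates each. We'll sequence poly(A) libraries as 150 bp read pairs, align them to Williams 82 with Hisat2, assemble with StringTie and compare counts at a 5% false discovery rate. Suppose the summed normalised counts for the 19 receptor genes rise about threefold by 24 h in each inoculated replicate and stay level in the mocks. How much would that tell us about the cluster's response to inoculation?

Let's follow the RNA from leaf to count. We freeze the leaves at once, so little changes after harvest, and the mocks share the spraying, growth and time of day. Inoculated leaves also carry fungal RNA, which survives poly(A) selection. At 24 h there should be little of it, and it will mostly fail to align to soybean, so normalising on soybean gene counts keeps it from creating a threefold rise.

Next we capture, fragment and amplify the messages. We leave behind unadenylated RNA and lose some 5′ coverage of long NLR transcripts if they are nicked. Those losses should be similar across libraries and largely cancel in a ratio. To fake our result, they would have to differ threefold with treatment in every replicate, which is unlikely with intact RNA prepared together.

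Then we align MSRF reads to Williams 82, where the cluster may differ in sequence and copy number. A read can reach the right gene, land on a paralogue, be discarded as ambiguous or fail to map, and StringTie may merge neighbours. Swaps among the 19 leave our sum unchanged, while losses affect the same genotype in both treatments. Shifts between well and poorly mapped copies could alter the exact ratio, but would still reflect a response. Strongly induced relatives elsewhere could contribute reads, but they would have to supply about two thirds of the final total, which is unlikely when paired 150 bp reads can usually find their own locus.

We would therefore have good evidence that inoculation raises the cluster's combined NLR transcript abundance roughly threefold at 24 h, which justifies shortlisting it. We would not know that all 19 respond, since one or two abundant genes could drive the sum, or that any causes resistance. We can rank candidates by their individual inoculated-versus-mock changes and confirm them with paralogue-specific qPCR designed from MSRF sequence.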